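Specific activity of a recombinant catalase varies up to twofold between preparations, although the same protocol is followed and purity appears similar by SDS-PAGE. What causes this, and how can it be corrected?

The likeliest cause is variable heme incorporation. Overexpression can outpace heme synthesis, and heme-free catalase looks identical on SDS-PAGE.

1. Compare A405/A280 across preparations. If activity tracks this ratio, heme occupancy is responsible, which a pyridine hemochrome assay can confirm.
2. To improve occupancy, add 0.5 mM 5-aminolevulinic acid at induction, reduce the inducer and express at 20 to 25 °C. If that fails, supply hemin in a strain expressing a heme transporter such as ChuA.
3. If activity per heme still varies, check for incomplete assembly by size exclusion and retain the correctly assembled peak, usually a tetramer.
4. Exclude assay drift by testing preparations side by side with fresh peroxide standardized at 240 nm, since the rate is proportional to peroxide concentration under usual conditions.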